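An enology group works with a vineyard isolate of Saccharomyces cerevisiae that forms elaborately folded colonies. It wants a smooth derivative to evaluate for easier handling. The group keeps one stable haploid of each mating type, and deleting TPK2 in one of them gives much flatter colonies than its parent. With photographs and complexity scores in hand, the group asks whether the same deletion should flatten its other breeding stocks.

Verify the parent's genotype first, sequencing RIM15 and checking available genome data for stops and frameshifts. The reason follows from what each colony contains.

Suppose a background variant removes B units of complexity, the deletion removes D, and their combination removes a further S. The parent has lost B, while its knockout has lost B + D + S. Their difference is D + S, but a stock lacking the variant loses only D. A well-folded parent shows merely that B is small.

In laboratory Σ1278b, this occurs in MLY40α. Its nearly invisible RIM15 nonsense allele, 1216G>T, absent from MLY41a, greatly enhances tpk2Δ and mga1Δ. That evidence is qualitative, and the vineyard isolate needs its own test.

Estimate D by repeating the deletion in a verified intact parent. If a suspect variant emerges, cross to obtain wild type, both singles and the double, then score several segregants of each together. Approximately, S equals the double's loss minus both single losses. Calculate it within each mating type, since MATα can independently reduce complexity a little.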